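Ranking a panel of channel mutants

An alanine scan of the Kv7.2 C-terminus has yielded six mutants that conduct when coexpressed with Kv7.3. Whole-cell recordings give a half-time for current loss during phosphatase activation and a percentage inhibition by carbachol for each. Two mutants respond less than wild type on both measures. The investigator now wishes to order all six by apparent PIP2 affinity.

Begin by measuring absolute current density with and without coexpressed PIP5K, which raises membrane PIP2. Record at +40 mV, with channel DNA and subunit composition matched throughout. For each construct, compute F = mean density with kinase / mean density without kinase.

Rank on this quantity, taking larger values to suggest lower apparent affinity. A channel that is poorly supplied at rest has more to gain. Treat pairs as tied when bootstrapping cannot separate them. Verify surface expression, and set aside mutants whose low currents are only partly restored, since other defects may contribute.

Ranking on the existing measurements could put the neediest channels at the top. Slowed PIP2 exchange may protect a current from both phosphatase and receptor even when its lipid requirement has increased. Tabulate decay and recovery as kinetic properties, without deriving a binding constant from them.

Such discordance has been described at only one position, and its mechanism is unproven. Because F also reflects gating, call the affinities apparent, and test the important ones with diC8-PIP2 concentration-response curves in inside-out patches.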